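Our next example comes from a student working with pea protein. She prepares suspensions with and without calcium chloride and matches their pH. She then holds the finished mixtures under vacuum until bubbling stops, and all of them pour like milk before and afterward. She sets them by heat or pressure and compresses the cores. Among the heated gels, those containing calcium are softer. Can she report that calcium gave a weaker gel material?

Ordinarily we read lower hardness as weaker material, which can mislead us when holes cause the softness. That happens when calcium or acid gels a suspension early, trapping air that heat coarsens and pressure shrinks. We would then need small-strain moduli and cut sections before blaming the network.

But remember how her mixtures poured. They already contained the calcium, and they stayed fluid throughout degassing, so the air could escape. She can compare hardness across replicates as usual and report that, under her conditions, calcium produced a weaker heat-set material.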